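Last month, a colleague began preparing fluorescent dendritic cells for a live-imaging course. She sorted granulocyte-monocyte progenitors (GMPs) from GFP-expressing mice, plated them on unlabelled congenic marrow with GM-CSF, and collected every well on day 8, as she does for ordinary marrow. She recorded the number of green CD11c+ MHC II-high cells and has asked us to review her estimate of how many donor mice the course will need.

Her estimate probably calls for too many mice, because she collected long before maximum output. The first-week peak belongs to monocyte-dendritic cell progenitors. GMPs give their largest crop of dendritic cells, mainly CD32b-positive, after week two. She should start three weeks before the course, refresh half the GM-CSF medium every three to four days, and expect to collect on days 16–21. As that window reflects one laboratory's conditions, she should first count green dendritic cells per well on days 7, 14, 17 and 21, then recalculate from the highest count.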